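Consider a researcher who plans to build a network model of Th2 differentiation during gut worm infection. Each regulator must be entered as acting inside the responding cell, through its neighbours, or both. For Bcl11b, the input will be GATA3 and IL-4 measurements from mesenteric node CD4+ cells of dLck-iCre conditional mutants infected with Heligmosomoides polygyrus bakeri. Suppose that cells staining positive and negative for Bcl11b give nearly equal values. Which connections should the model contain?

Before removing any connection, compare the Bcl11b-positive cells with CD4+ cells from separate control mice given the same infection. Equality within a mutant says nothing about whether either population is normal. In this system both are impaired, with lower GATA3 and a smaller fraction of IL-4 producers among GATA3-high cells. A model that used the positive cells as its baseline would set the internal effect of Bcl11b near zero, and would be wrong.

The evidence for that connection must come from mutant and independently derived control cells sharing one animal. Lethally irradiated CD45.1 mice receive CD45.2 mutant and CD45.1/CD45.2 Cre-negative floxed marrow at 1:1, and are infected after at least eight weeks. With host cells excluded, the GATA3+ IL-4+ frequency is calculated within each donor's CD4+ population. Bcl11b mutant cells fall behind in this setting, which demonstrates an intrinsic defect.

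An IL-4 shortage probably explains the weakness of cells that retain the protein, so that link should be entered as a hypothesis. The connection inside the cell stays in the model.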